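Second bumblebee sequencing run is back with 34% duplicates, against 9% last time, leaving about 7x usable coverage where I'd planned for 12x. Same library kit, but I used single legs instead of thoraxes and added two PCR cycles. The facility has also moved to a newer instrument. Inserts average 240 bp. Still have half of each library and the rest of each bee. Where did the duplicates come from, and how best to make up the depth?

Most likely the legs gave you fewer unique molecules, and the best fix is new libraries from the thoraxes. Check the duplicates first, though, because the instrument could be contributing.

1. Low input, with extra PCR, produces duplicates scattered across the flow cell, usually worst in the bees with the lowest DNA yields. Only new libraries add complexity.
2. Patterned flow cells produce duplicates in nearby wells, especially when underloaded or given short inserts. Rates tend to be similar across samples, and rerunning at a better loading concentration helps.

To separate them, run Picard MarkDuplicates on a few BAMs with OPTICAL_DUPLICATE_PIXEL_DISTANCE=2500, keeping the original read names, and compare optical with total duplicates.

If most are optical, ask the facility to review the loading and sequence your remaining library. Another 70 to 100% of the reads you already have should get you to about 12x.

If most are scattered, resequencing is poor value. In that case your numbers imply only about 12x of unique material in total, so doubling the reads would reach roughly 10x. Extract thoracic muscle, return to your original input and cycle number, and aim for 350 to 450 bp inserts, since with paired 150 bp reads your current inserts lose about a fifth of the bases to overlap. Go PCR-free if the yield and kit allow. Order about 7x more raw coverage per bee to gain the missing 5x with some margin.

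If the result is mixed, use preseq to project each library's yield and remake only those that level off too early.

Keep the existing reads either way. When merging, give reruns the same read group library (LB) tag and new preparations a different one, then mark duplicates again so that they are counted correctly.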